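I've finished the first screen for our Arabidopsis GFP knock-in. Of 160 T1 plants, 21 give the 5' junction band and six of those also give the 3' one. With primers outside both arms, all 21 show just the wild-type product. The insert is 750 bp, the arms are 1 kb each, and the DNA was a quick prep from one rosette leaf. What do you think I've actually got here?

Most likely you have mainly ectopic or one-sided events, though the six double positives deserve another test. A true heterozygote should also give an outside-primer band 750 bp above wild type. There are four explanations, likeliest first:

1. The donor copied flanking sequence from the target, then integrated elsewhere. This can give one or both junctions while leaving the locus wild type.
2. The knock-in is confined to a few leaf cells, especially if Cas9 is constitutive, and may not be inherited.
3. A real allele, around 3 kb, is losing to the shorter product in crude DNA.
4. The junction bands are PCR chimeras between random T-DNA and the wild-type locus.

Make CTAB DNA from cauline leaves or inflorescences of the six, and repeat the outside PCR with a long-range enzyme and a four-minute extension. Rerun the junctions too, with each genomic primer beyond its arm. Include wild-type DNA spiked with a trace of donor, where any junction band exposes an artefact. Sequence any full-length product.

Save seed from all six regardless, and genotype about 24 T2s each. A real knock-in yields homozygotes with no wild-type band, unless the fusion is lethal. Ectopic events transmit junctions but always retain wild type, while somatic ones don't transmit. Fluorescence alone won't settle it.

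If none passes, screen more T1s, ideally using egg-cell-expressed Cas9.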